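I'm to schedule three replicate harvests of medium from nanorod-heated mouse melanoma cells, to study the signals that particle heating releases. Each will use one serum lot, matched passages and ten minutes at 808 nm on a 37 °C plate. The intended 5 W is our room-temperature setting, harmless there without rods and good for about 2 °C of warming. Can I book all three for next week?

Batch variation would normally bother me, but serum and passage are matched. What does bother me is that every harvest inherits a safety limit from colder conditions. Raising the baseline uses up the allowance for further heating, and replication only repeats whatever error follows.

My cells will sit just a few degrees below injury, and those in the beam probably warm more than the medium does. I could collect three consistent batches of signals from laser-damaged cells and call them a particle response.

So the harvests must wait. Tolerance at 37 °C can shrink to a third or a fifth of its bench value, however reassuring those 2 °C look, and I should assume that 5 W does harm. Next week goes to three rod-free titrations on the warm plate, from 0.5 to 2.5 W in half-watt steps, with unirradiated warm controls. I'll check viability and cell counts at 24 hours, then book harvests at a power below the first drop.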